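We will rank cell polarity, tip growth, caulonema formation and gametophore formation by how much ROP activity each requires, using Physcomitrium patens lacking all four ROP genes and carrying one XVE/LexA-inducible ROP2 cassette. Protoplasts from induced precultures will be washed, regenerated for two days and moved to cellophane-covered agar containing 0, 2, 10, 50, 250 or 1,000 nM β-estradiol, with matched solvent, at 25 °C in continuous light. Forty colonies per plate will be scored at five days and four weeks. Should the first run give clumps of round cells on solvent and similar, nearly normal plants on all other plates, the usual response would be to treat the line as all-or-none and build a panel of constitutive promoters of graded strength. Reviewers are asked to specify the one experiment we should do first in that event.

Your result would show that the transition lies somewhere between zero and 2 nM, an interval in which you have no plates. Before calling that a switch, I would ask what else could flatten the series. ROP2 or estradiol carried over from the preculture might support early polarity, but the solvent plants share that history and form round clumps, so carryover cannot explain rescue at four weeks. The same control shows that leaky expression is insufficient. Estradiol decay under continuous light would weaken the lowest doses first, whereas yours would rescue fully.

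So is 2 nM really a low dose for these cells? A regenerating protoplast sits over a volume of agar vastly greater than its own. Estradiol passes through cellophane, enters membranes readily and is replenished from below, and the filaments that follow are only one cell thick. Inside, it meets an estrogen receptor domain whose affinity is typically around a nanomolar or tighter, attached to a strong activator that has days to build up ROP2. Your lowest dose could therefore occupy much of the XVE. Even if expression keeps climbing at higher doses, the plants may already have all the ROP2 they need.

A true switch remains possible, since ROP polarization involves positive feedback. But if the threshold lies in ROP signaling itself, graded constitutive promoters would meet it too, after months of construction. Nothing in this first run would distinguish that from an ordinary graded response below your range.

I would first repeat the titration in the same line at lower concentrations, using 0, 0.001, 0.003, 0.01, 0.03, 0.1, 0.3, 1 and 2 nM estradiol, with matched solvent and the same scoring times. Measure ROP2 transcript on sister plates so that you can relate each phenotype to induction. I am confident this is the right first experiment, and moderately confident that it will reveal intermediate plants, though it may not separate all four processes.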